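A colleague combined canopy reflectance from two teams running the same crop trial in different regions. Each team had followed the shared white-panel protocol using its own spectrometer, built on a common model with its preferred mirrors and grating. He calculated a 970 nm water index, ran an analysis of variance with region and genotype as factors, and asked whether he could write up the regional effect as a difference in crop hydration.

He should wait, because his region term also contains the instrument. Unlike optics can displace this index even when panel readings are flawless. The teams need to meet and record the same moist and dry canopies at the same instant. If the first-minus-second differences stay level across the range, he should add their mean to the second team's data. Otherwise, he needs a Deming fit. After validating on separate plots, he can retest region with the calibration error included. Without those shared readings, only comparisons within an instrument and session are defensible.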